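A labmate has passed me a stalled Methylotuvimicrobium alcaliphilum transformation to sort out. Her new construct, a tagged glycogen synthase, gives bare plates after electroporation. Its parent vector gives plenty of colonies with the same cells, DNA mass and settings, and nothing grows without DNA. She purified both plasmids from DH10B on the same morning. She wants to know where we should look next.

Bare plates would make me question methylation if her construct had come from a host lacking Dcm, such as JM110 or BL21. Both plasmids came from DH10B, though, so both carry Dam and Dcm marks. The parent vector also shows that the cells, pulse and backbone work. The usual reading holds, and I should suspect the construct or its preparation. I will recheck its concentration, run a diagnostic digest and sequence it, including the marker and replication region. If those pass, I will try a fresh miniprep, then test whether the insert burdens the cells.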